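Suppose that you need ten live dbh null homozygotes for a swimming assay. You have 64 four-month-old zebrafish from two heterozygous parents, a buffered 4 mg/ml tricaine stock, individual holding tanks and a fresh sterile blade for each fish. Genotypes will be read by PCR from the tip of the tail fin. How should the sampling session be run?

Carryover of DNA is the familiar hazard, and a new blade for each animal deals with it. Less obvious is the order of events: the dose must be chosen before the genotype is known. Whenever individuals of differing tolerance are indistinguishable, adjusting by trial is unreliable, since the hardy ones give false reassurance and the first warning may be a death. Here about 48 fish can tell you nothing about the safety of the other 16, and losing seven of those would leave the assay short.

Experience with this mutant, though limited, supplies the numbers. Adult homozygotes often die after the routine 0.16 mg/ml but survive 0.08 mg/ml. Why they do so is unknown.

Accordingly, handle all 64 as though they were homozygous. Dilute 4 ml of stock in 196 ml of system water before netting the first. Anesthetize them singly, allowing extra time, and cut when the fish has rolled over and ignores a light tail pinch while its gill covers beat steadily. Transfer it immediately to fresh water, flushing the gills if breathing falters, and inspect it later that day and next morning. Once the results are in, choose heterozygotes as breeders, because homozygotes sometimes die around spawning.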